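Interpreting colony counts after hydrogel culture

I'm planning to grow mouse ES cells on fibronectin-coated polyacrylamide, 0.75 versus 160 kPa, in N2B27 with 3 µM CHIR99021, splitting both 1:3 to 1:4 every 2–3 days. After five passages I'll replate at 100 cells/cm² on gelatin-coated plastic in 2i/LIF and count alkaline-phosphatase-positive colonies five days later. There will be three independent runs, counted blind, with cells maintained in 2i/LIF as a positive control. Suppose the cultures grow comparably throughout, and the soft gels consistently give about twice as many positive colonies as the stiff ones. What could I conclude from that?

The important detail is the change of medium. CHIR99021 alone gives only partial support for naive self-renewal, so cultures can drift towards differentiation over five passages. Replating sparsely in 2i/LIF then tests what remains: naive cells form colonies efficiently, whereas cells that have committed to leaving that state mostly die or fail to make alkaline-phosphatase-positive colonies. Your count therefore measures the fraction of cells still able to self-renew under naive conditions.

Could the difference instead reflect how the cells grew or were passaged? If one culture had expanded much less, or been repeatedly bottlenecked, a higher fraction might just represent enrichment of a few survivors, with no gain in stem cell number. Here, growth is comparable and the split regime is shared, so twice the fraction also means roughly twice the yield of colony-forming cells. Both groups are then tested at the same density, on the same plastic, in the same medium, so the gels cannot directly affect colony growth during the assay. At 100 cells/cm², merging of colonies should also be minor.

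You could conclude that **culture on the soft gels preserves naive self-renewal capacity better than culture on the stiff gels in CHIR-only medium**, leaving about twice as many clonogenic cells per cell plated after five passages. Consistency across three independent, blindly counted runs makes that a sound functional result.

Report colony-forming efficiency for each run alongside the 2i/LIF control. That will show whether softness maintains the cells almost fully or only slows their loss. The assay does not identify the signalling mechanism, and a claim of full developmental potency would need differentiation or chimera assays, but neither is needed for the conclusion about self-renewal.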